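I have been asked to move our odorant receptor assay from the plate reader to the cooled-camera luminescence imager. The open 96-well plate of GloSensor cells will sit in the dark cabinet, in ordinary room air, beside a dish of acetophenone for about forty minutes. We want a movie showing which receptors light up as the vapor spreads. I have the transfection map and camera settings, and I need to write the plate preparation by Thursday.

My instinct is to leave barely a film so that the vapor gets in quickly. But that only considers transport, and the light still comes from living cells that need water and substrate. Shallow medium weakens this response, with 20 µL liable to yield only around a third of what 50 µL would. Using a camera changes nothing about that biology. I will specify 50 µL across the whole plate and check the dispensing, so that brightness differences do not reflect filling. Since this cabinet is untested, I will also try neighboring volumes before making the choice permanent.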